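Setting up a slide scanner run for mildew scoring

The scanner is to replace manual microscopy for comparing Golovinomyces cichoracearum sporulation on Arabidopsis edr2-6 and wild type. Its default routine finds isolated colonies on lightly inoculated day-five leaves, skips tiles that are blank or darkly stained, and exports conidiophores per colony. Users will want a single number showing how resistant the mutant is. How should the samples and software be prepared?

1. Change the samples first. Inoculate both genotypes together when three weeks old, at about 100 conidia/mm², and harvest on day seven. The mutant forms lesions only days after infection, and sparse day-five colonies look like those on wild type, so even accurate imaging can make it seem susceptible.
2. Put agar-coated coverslips among the plants during inoculation and count their spores, to establish that the intended dose arrived.
3. Stain the harvested leaves with trypan blue so that the fungus is visible.
4. Turn off colony detection, because colonies overlap at this density. Image five random 0.16 mm² fields per leaf on a minimum of ten leaves per genotype.
5. Disable tile rejection within the leaf outline. Dead tissue stains darkly, and excluding either it or empty fields distorts the count.
6. Count mature conidiophores and divide by the leaf area sampled. Expect edr2-6 to come out near one fifth of wild type. Export that ratio of densities as the resistance score.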